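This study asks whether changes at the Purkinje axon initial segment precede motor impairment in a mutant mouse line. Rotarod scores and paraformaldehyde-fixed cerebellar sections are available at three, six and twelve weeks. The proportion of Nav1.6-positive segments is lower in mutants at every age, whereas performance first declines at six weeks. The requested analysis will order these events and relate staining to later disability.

We will repeat the staining with glyoxal fixation and an optimized antibody before assigning any onset age. Paraformaldehyde or low antibody signal can produce a mutant deficit that vanishes with better detection. Modeling the existing counts could therefore date an artifact, and we will not cite them even as evidence of reduced levels.

New mice at each age will receive PBS and then 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0) by perfusion, with overnight postfixation. Cryosections will be labeled for Nav1.6 and Kv1.2. Because dense granule layer ankyrin-G hampers identification, blinded scorers will locate segments within Kv1.2-positive pinceaux, whose presence will be verified for every age and genotype.

The outcome per animal will be 100 × Nav1.6-positive segments / pinceau-identified segments. An age enters the analysis only once its controls are nearly all positive. If mutants match them throughout, we will drop the onset analysis and examine function electrophysiologically.

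The size of any paraformaldehyde bias is unknown, so old counts will not be numerically corrected.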